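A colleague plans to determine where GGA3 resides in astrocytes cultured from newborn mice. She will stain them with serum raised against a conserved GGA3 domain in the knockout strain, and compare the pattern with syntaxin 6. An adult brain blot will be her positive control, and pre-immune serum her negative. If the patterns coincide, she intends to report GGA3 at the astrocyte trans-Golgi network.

A quick reading could credit GGA3 with GGA1's location. Serum made this way binds GGA1 on denaturing blots despite the donors' own GGA1. Whether it does so in fixed astrocytes needs testing, and her controls cannot tell. Both proteins would overlap syntaxin 6, while pre-immune serum lacks any cross-reactive antibodies induced by immunization.

Adult brain also cannot establish what newborn astrocytes express in culture. She should blot those cultures beside brain for all three GGAs, including purified standards and assigning bands with knockout tissue. The scarcer GGA3 is, the more of the image a paralog could account for.

The most valuable addition is a matched astrocyte culture from the knockout strain. She should stain it exactly like the wild type, even if her blot looks clean, and verify by blotting that GGA1 and GGA2 levels are preserved. Any surviving signal is something other than GGA3.

I would approve the localization claim only if that culture loses the staining. Pending this, she should report labeling by the serum and name each expressed paralog as a candidate.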